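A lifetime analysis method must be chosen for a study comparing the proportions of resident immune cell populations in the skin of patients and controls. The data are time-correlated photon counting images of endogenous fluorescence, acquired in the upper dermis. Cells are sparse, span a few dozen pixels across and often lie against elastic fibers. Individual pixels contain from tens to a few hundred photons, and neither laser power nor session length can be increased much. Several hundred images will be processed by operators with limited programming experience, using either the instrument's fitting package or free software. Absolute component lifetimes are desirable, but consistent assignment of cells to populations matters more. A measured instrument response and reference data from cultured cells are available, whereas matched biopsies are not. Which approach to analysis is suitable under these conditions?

Phasor analysis of photons pooled per cell is the best choice. It needs no decay model, and pooling provides thousands of photons. Elastin contamination appears as a shift toward the position of neighboring fibers.

Use a free graphical program such as FLUTE, calibrated with the measured instrument response. Outline cells blind to group, excluding pixels bordering fibers, and avoid square binning, which mixes in elastin. Fix population boundaries on pilot skin images, using cultures only as a guide. Set detection thresholds for the dimmest population, or it will be undercounted. Among dermal mast cells at 760 nm, that is probably the long-lifetime group, even if brighter in culture, so check in the pilot. Report cells below roughly 1,000 photons as unclassified, check agreement between operators and compare proportions per participant. Without biopsies, identities remain putative.

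For component lifetimes, fit biexponentials to pooled decays with about 10,000 photons or more. If exporting proves impractical, use the instrument's package with locked settings and classify on each cell's mean lifetime.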